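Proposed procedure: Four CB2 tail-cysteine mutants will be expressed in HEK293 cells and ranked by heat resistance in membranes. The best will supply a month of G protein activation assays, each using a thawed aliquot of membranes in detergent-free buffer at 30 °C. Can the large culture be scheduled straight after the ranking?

Comments: An early screen is deciding the construct, which is risky when the protein's environment changes between selection and use. With CB2, extraction into detergent can reorder mutants, exposing the cost of a missing palmitoylation site and nearly erasing another mutant's disadvantage. That requires the receptor to leave the bilayer, and yours never does. The screen measures the stability you need, so the schedule can stand.

1. Rank the mutants beside wild type in membranes, using the assay buffer.
2. Pick the most stable one that signals normally.
3. Start the large culture at once, and freeze its membranes in single-use aliquots.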